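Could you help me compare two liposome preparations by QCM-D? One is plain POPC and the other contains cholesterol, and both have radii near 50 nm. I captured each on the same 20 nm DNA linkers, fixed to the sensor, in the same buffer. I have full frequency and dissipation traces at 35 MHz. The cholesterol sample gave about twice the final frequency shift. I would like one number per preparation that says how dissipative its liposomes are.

Use the prefactor a in ΔD = a|Δf|^0.85. Tethered liposomes interact through the liquid even when sparse, so ΔD grows roughly as coverage^0.85 while |Δf| stays proportional to coverage. The familiar ratio ΔD/|Δf| would make your cholesterol sample look about 10% less dissipative simply because twice as much bound. Extrapolating it to zero retains most of that bias, since it never levels off in the measurable range.

1. Zero both signals just before liposome binding, and normalize frequency identically in both runs.
2. Keep the data from clearly above noise and drift up to the plateau, binned so that the plateau does not dominate.
3. Fit ln ΔD against ln |Δf| and confirm that both slopes are near 0.85.
4. Calculate ln a as the mean of ln ΔD − 0.85 ln |Δf|.
5. Check that ΔD/|Δf|^0.85 is flat and that a holds over the range both runs cover.

Report a with its exponent, units and range. The larger value means more dissipation at equal frequency shift. If the slopes disagree, compare ΔD at the same |Δf| instead.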